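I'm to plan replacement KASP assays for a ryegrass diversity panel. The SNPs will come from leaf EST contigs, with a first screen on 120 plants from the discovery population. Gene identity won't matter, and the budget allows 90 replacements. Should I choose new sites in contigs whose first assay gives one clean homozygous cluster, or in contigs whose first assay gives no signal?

The clean cluster is tempting, since at least the chemistry works. But I'm choosing second attempts by how first attempts go wrong, so I need to ask what each inherits. Trouble confined to one spot gets left behind when I move. Trouble in the source of both predictions comes with me.

A silent assay probably has a primer over a splice junction or a variant. One cluster across 120 plants suggests that the supposed minor allele came from bad reads or a rare haplotype, and those reads may run through my next site. By following the tidy plots, I could end up with fewer markers.

The thin evidence I have is from GoldenGate in fish. There, monomorphism carries over strongly and failure scarcely at all. Failed contigs return about one marker per two assays, like untried ones, while monomorphic contigs return one per three. If that transfers, I'm choosing between roughly 45 markers and 30.

I'll favour the failed contigs and keep clear of their old primer sites. My first batch will include both kinds, so I can compare usable markers per assay before ordering the rest.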